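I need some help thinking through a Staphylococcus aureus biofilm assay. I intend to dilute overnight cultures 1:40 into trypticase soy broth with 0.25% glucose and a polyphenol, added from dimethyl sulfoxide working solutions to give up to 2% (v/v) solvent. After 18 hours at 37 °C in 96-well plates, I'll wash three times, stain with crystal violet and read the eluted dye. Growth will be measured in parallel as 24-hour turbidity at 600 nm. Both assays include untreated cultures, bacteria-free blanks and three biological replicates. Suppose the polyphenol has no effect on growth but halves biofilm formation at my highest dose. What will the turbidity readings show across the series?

The detail that stands out is the dimethyl sulfoxide, which reaches 2% while your comparison cultures are untreated. If it slowed growth appreciably, turbidity would fall at the top of the series and the polyphenol would get the blame.

For that to happen, 2% would have to be inhibitory to S. aureus, and this organism tolerates it well. Marked inhibition generally needs something like 5 to 10% or more. Your conditions are also forgiving. A 1:40 dilution is a heavy inoculum that needs only five or six doublings to regain its starting density, which takes a matter of hours in rich broth at 37 °C. By 24 hours the cultures will have been at their plateau for a long time, so even a slight early delay would have disappeared. The solvent is very unlikely to move this endpoint meaningfully.

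The blank-corrected turbidity should therefore be essentially flat across the series. Every dose, including the highest, should read about the same as the untreated cultures, with ordinary scatter among the three replicates and no consistent downward trend.

Halving the biofilm will not halve that reading. Crystal violet measures the material still attached after washing, whereas turbidity reflects the growth of the unwashed culture, and cells that fail to attach are still there scattering light. At your highest dose, expect about 50% of the untreated crystal violet signal alongside about 100% of the untreated turbidity.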